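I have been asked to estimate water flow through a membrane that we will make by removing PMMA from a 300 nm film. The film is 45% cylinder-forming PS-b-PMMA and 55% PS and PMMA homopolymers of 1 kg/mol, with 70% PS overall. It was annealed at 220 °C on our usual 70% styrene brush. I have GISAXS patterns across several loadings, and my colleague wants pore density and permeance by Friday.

My estimate needs pores that cross the film. This brush stands neat cylinders upright, but with so much short homopolymer I should expect horizontal ones. Short chains probably seek the substrate, and lying cylinders let PS and its homopolymer cover the PS-rich brush.

I will track the primary peak q* from low loading and look for a dominant in-plane peak near 0.866q*, which signals horizontal cylinders. Since the evidence is narrow, I also want a cross section. If the cylinders lie flat, I cannot calculate permeance from straight through-pores.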